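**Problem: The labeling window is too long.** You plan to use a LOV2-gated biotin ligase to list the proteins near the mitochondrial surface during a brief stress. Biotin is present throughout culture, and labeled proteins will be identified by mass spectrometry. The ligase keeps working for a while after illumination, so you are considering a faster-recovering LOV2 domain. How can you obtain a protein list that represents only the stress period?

Most people first install the fastest listed mutation. Yet in yeast, both fast and slow mutations frequently make the LOV2-controlled recombinase LiCre work in darkness. A similar leak would label proteins throughout culture. Even T418S, which preserves switching, hastens LiCre's inferred shutoff far less than the separate isolated-domain assay suggests.

Laboratories report differing outcomes, so blot for biotinylation from several variants and the parent, with and without illumination. Eliminate leaky and unresponsive ligases, then compare the remainder across pulse periods and lit fractions. Commit proteomics samples only to one that stays quiet and stops sooner.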